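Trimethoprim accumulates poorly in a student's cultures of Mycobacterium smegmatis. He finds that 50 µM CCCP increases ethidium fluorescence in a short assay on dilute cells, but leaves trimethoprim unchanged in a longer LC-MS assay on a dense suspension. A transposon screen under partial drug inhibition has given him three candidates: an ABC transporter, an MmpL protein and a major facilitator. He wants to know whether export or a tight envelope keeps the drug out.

**1. Should he concentrate on the ATP-driven ABC transporter?**

No. CCCP can raise ethidium without raising a drug whose accumulation depends on a pump from a proton-driven family. Substrates may differ in sensitivity to the gradient, or dense cells and long incubations may weaken CCCP. The evidence is narrow and the cause unresolved. He should match assay conditions, report any remaining null as "no detectable CCCP effect," and keep all three candidates.

**2. Which experiment separates export from permeability?**

He should confirm that each knockdown sensitizes cells, then deplete each candidate by inducible CRISPR interference for 18–24 hours. Controls include a non-targeting guide and knockdowns of same-family transporters that were not hits.

Next, he fixes half of each culture for one hour in paraformaldehyde, using 2% for ethidium or 4% for LC-MS. This stops transport while preserving gross envelope defects. CCCP should raise ethidium only in live cells, whereas a known wall defect should raise it in both halves.

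He starts with 20 µM trimethoprim for four hours, followed by two cold washes. With both signals normalized to an internal standard, he calculates:

A = pellet signal / (initial medium signal × optical density)

R = A(depleted) / A(undepleted)

Live and fixed cells need separate ratios because fixation shifts the baseline. Across biological replicates, R above one only in live cells suggests efflux. R above one in both suggests a permeability defect, without excluding additional efflux.

**3. How should he confirm an apparent pump?**

Calcein AM accumulation should be unchanged by depleting a selective pump. He should then complement with a guide-resistant gene and any operon partner, alongside a similarly expressed, predicted transport-inactive mutant. Only the active version should lower trimethoprim accumulation. Growth is an inadequate readout because inactive protein can partly restore it.

Even full agreement does not prove direct transport. Redundant pumps can mask a knockdown, and the fixed comparison is unreliable if its controls fail or if uptake or breakdown requires metabolism.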